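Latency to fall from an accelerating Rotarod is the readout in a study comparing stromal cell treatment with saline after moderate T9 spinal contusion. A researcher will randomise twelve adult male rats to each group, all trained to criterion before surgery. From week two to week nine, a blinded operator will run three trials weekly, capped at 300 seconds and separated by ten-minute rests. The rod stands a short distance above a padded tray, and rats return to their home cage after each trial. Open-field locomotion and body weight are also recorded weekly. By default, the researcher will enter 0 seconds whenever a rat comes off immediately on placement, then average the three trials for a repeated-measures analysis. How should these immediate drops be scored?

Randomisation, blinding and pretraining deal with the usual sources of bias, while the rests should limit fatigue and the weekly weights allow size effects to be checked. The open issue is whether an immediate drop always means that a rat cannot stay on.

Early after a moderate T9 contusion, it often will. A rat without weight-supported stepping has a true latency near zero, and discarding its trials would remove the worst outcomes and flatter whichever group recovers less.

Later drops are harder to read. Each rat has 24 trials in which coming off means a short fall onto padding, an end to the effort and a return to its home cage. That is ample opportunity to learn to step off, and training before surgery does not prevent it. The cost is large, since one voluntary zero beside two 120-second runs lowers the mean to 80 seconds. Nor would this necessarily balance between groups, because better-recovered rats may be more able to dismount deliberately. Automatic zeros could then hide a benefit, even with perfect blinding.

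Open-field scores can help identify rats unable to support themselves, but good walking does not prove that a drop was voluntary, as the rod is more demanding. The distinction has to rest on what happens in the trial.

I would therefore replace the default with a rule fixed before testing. That rule must also cover a rat that never tries to hold on, since it would slide off much like one that is too weak. What would show that it had tried? A T9 lesion spares the forelimbs, so even a rat with useless hindlimbs should grasp with its forepaws and struggle to stay up. That gives a sensible, though unvalidated, sign of effort.

How often rats decline cannot be inferred from the design. Limited experimental evidence suggests that it can be a third or more of injured animals, despite successful training. Noting grasp and effort at every placement from the first session will reveal the rate here.

The blinded operator should make that note before recording latency. A rat that grasps and tries but drops at once scores 0. One that does not grasp, lets go without effort or jumps is rested and retried up to twice, after which the trial is coded as a refusal with latency left blank. Average the attempted trials, including genuine zeros, and use a mixed model to accommodate missing sessions. Because refusal may itself reflect impairment, report it by group and week, and check whether scoring refusals as zero changes the conclusion.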